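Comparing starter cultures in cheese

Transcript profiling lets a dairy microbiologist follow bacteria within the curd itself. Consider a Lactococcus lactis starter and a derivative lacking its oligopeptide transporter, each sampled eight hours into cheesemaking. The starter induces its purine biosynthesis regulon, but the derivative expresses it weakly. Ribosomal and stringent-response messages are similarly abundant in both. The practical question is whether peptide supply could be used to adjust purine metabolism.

Such a profile can also arise when cells stop inducing genes altogether, because sequencing reports proportions even in an idle population. The evidence comes from one bacterium in macrophages, so curd needs its own test.

Equip both strains with a nisin-inducible fluorescent reporter and verify it in broth. Pulse intact curd with inducer or vehicle soon after setting and, separately, at eight hours. Measure responding cells over total cells, together with viable counts. An early response that vanishes only in the living mutant indicates quiescence. Investigate purine regulation if the late response survives.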